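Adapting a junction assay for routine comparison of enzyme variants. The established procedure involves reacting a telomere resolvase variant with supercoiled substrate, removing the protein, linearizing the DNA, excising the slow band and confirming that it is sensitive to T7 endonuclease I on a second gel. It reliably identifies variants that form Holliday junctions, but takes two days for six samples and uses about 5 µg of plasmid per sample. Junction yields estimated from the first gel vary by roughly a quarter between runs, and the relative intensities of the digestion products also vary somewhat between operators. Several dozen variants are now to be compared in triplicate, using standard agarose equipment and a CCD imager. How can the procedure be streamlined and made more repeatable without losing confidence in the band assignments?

I'd score every variant from a single analytical gel and reserve excision and T7 endonuclease I for a few representatives. The band assignment is already established for this substrate, so comigration with a verified junction is enough for routine ranking.

1. Run 20 µl reactions in strips or plates with about 200 to 300 ng of plasmid. Use a master mix, matched protein concentrations and one plasmid batch, since supercoiling can affect yield.

2. Choose a fixed time from a pilot time course, before the reference variant plateaus. Add a later point if you need to distinguish slow formation from low final yield.

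3. Stop with SDS and proteinase K, clean up with magnetic beads or columns, and linearize. Check this once against the existing method. Skip heat inactivation and keep handling times fixed, because linearized junctions can be lost by branch migration.

4. Load about 100 ng per lane, keeping agarose percentage, voltage and run time constant. Include a blank without protein and a freshly reacted reference variant on every gel, then post-stain with SYBR Gold and image below saturation.

5. Express the slow band as a fraction of total lane signal, using one background rule, and normalize to the reference. This corrects for loading and should reduce variation between runs. A dilution series will confirm the linear range.

6. Run the triplicates on different days with shuffled lane positions, so that variants aren't tied to one gel or operator.

For confirmation, split one replicate of each positive and run it with and without nuclease in adjacent lanes. Score loss of the slow band, since product ratios are sensitive to dose and timing. Junctions from hyperactive TelA variants can be cut mainly into single arms even in a brief digest, so don't reject a positive because its two-arm products are faint. Use the full procedure for any band with unusual mobility or nuclease resistance, and for the variants central to your conclusions.

Before scaling up, try six known variants spanning negative to strong. If their ranking holds, 24 to 48 reactions a day is realistic, though differences of around 25% may need extra replicates.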